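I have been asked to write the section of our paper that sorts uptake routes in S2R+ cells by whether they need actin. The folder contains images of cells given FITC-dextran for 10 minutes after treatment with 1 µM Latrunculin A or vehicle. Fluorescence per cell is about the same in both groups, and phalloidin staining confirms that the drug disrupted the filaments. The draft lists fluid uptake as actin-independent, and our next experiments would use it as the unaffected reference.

The dextran in a cell is what entered minus what has already left, and S2R+ cells can expel roughly 40% of a load in five minutes. Latrunculin A slows this exit as well as entry. Entry could be down by more than half while better retention makes up the difference by ten minutes. The phalloidin images show that the drug worked, but the dextran images show only that net accumulation was unchanged.

Before I classify this route, I need to do the following.

1. Above all, I will repeat the comparison with a 1-minute pulse of 1–2 mg/mL dextran, timing each dish individually. If the images are dim, I will improve detection or add more dextran, keeping the pulse short.
2. I will add pulses of 3, 5 and 10 minutes, with every dish spending 30 minutes in drug or vehicle, pulse included.
3. To measure exit separately, I will load untreated cells for about two hours, wash, and chase in dextran-free drug or vehicle. I will record the fraction remaining at closely spaced times over the first five minutes.
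4. The initial fractional loss per minute estimates the efflux constant k. A pulse reports entry to within about 10% only if it is shorter than 0.2/k, so I will shorten mine if needed. Long loading fills slow compartments too, so k may be an underestimate.
5. After fixation, I will neutralize endosomes with 30 mM ammonium chloride, since acid-quenched FITC looks like lost dextran.

Then I will check that control uptake is roughly linear around the shortest pulse and plot treated over control against pulse length. An early deficit that fades, together with slower efflux, would mean that both directions are inhibited and that we need another reference. The evidence for these timings is limited, so our own curves will decide.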